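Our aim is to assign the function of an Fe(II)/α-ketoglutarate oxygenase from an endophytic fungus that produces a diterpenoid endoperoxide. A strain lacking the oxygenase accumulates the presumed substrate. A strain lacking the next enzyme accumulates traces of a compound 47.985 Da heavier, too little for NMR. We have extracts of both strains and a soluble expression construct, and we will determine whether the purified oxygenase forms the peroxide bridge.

The primary assay will contain no added iron and will depend on metal retained through chelator-free purification. Routine supplementation could rearrange an endoperoxide into an isomer that accurate mass cannot distinguish from it.

Reactions will contain 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 50 mM Tris-HCl (pH 7.5). Three parallel reactions will respectively receive 100 µM FeSO₄, receive 1 mM EDTA or lack α-ketoglutarate. All will be sampled over 2.5 hours at 30 °C and quenched without acid.

We will compare retention times at gains of 31.990 and 47.985 Da against the downstream mutant's extract. Any equal-mass replacement peak appearing with iron will count as a suspected artifact. Because direct evidence for this mechanism is slight, we will challenge the original product with enzyme-free Fe(II) and ascorbate.

If activity requires iron, we will titrate up to about one equivalent, judging by product identity. The condition preserving the mutant's metabolite will be scaled up for NMR and Pd/C hydrogenolysis, which should add 2.016 Da but may give mixtures.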